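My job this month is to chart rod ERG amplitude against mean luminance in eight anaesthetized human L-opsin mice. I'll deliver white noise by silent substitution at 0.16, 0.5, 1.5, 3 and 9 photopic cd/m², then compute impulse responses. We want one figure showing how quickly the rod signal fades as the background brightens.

Normally I'd measure trough to peak and join the points, but that gives an amplitude even when the waveform is no longer rod-shaped. At my two dimmest settings I expect a trough and a peak, both later than the cone's, then another trough. My top two fall where this line gives an inverted, cone-like response.

Labs disagree on that result, so I'll look for it in three mice first. That means two rod runs and two cone runs at both 0.16 and 9 cd/m², with matching mean luminance and chromaticity. I'll cross-correlate against the targeted pigment's excitation and lay the signed traces over steady-background noise from the same pipeline.

If the bright response is reliably flipped, I'll locate the change, watching the repeats closely at 3 cd/m², where they may disagree. I'll try classifying each trace by its correlation with the dimmest rod response and with the negated cone response at the same level. I must use signed r, since squaring hides a flip.

The amplitude curve will contain only reproducible rod shapes. Levels lost in noise get marked undetectable, and reproducible inversions go in a second panel.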